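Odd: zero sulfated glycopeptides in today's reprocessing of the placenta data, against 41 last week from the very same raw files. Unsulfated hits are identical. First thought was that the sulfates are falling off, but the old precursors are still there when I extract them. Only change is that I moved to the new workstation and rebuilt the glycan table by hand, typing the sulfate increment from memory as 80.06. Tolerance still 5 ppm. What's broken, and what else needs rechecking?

The sulfate increment is wrong. You entered the average mass, 80.06, and the search needs the monoisotopic value, 79.9568 Da. That adds an error of 0.103 Da per sulfate, or about 34 ppm on a 3,000 Da glycopeptide, well outside 5 ppm. It explains why every sulfated hit vanished while the precursors and unsulfated hits remained.

Correct it, regenerate any composite masses and cached databases, and rerun one file with the tolerance unchanged. Better still, import last week's table. Last week's hits for that file should return, and you can then reprocess the rest.

Recheck every other hand-entered value, especially those that your unsulfated hits did not test. Phosphate should be 79.9663 Da, only 0.0095 Da from sulfate, so 5 ppm will not reliably distinguish them on large glycopeptides. Also check multiply sulfated entries, sulfate neutral losses and diagnostic ions, and redo any searches or quantification that used the faulty table.

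If some of the 41 are still missing, compare the old and new parameter files for omitted compositions, modification limits, software version and score filters. Save the corrected table with the results, and keep one of these raw files as a test for future installations.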